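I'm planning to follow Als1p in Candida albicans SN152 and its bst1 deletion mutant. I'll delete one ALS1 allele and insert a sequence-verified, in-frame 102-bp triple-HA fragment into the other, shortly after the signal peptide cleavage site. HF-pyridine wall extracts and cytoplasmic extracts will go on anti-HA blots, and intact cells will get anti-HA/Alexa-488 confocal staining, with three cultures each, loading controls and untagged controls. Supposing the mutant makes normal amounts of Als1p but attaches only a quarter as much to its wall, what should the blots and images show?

Let's follow one Als1p molecule. It enters the ER, loses its signal peptide and is left with 34 extra residues near its N terminus. It folds, receives a C-terminal GPI anchor, is glycosylated and travels to the surface for attachment to wall glucan. Could the tag derail it? The insert is small and leaves both targeting signals intact. It might affect ligand binding by the nearby adhesin domain, but we are measuring location. Both strains carry the same tag, so it would have to block delivery severely or affect the mutant disproportionately to change our comparison. Neither is likely.

Next our molecule waits through harvesting and washing. ALS1 expression responds quickly to fresh medium and growth stage, so we harvest matched cultures, but protein already bound covalently to the wall stays there through ordinary handling. HF-pyridine then releases it by cleaving the phosphodiester linkage in the anchor remnant, leaving the distant HA epitope attached. The inositol acyl group retained without Bst1 should not prevent that release.

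What if our molecule never reaches the wall? It may remain in secretory membranes, sit in the plasma membrane or be shed. Antibody cannot reach the internal pool in intact cells, although some plasma membrane protein might stain. That could soften the imaging contrast, but the overlying wall limits access, so it is unlikely to erase it.

We should therefore see a high-molecular-weight, probably diffuse HA band in mutant wall extracts at roughly a quarter of the parental intensity, with clearly weaker surface fluorescence, though not necessarily exactly fourfold weaker. Untagged controls should show only background. The mutant's cytoplasmic signal should be maintained or increased, depending on how much unattached protein is retained and whether the extract includes membranes.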